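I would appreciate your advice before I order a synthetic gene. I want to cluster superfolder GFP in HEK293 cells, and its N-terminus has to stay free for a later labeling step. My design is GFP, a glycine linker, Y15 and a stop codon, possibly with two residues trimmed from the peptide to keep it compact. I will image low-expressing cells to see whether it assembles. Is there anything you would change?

Add an HA epitope between Y15 and the stop codon. Your present design ends on the tag and will cluster only weakly. I would normally move Y15 to the N-terminus, but following it with HA works about as well and leaves that end available. The reason a terminal tag performs poorly is unknown, and HA's particular sequence may contribute, so do not substitute another tail.

Leave the peptide whole, too. Thirteen residues give puncta mainly at high expression, which would work against you.

Run untagged GFP and a central-proline tag mutant beside the fusion. Along with images, acquire both polarization channels and correct each for untransfected-cell background, which matters especially in dim cells. Obtain anisotropy from r = (I∥ − G·I⊥)/(I∥ + 2G·I⊥), where G corrects unequal detection of parallel and perpendicular light. Visible spots depend partly on the cargo's oligomerization, so count diffuse cells with lowered r as containing small clusters. Back this up by co-precipitating two differently labeled fusions.

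Order start, GFP, linker, full-length Y15, HA, stop.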